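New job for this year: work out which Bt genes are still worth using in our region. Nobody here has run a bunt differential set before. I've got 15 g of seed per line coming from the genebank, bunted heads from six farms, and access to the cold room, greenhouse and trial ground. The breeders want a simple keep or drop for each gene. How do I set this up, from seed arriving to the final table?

I'd base keep or drop on two field seasons. Genes that hold outdoors can exceed the 10% cutoff in pots, possibly because of the long vernalisation, even when the checks look normal. Your 15 g is only about 350 seeds, so multiply 50 per line away from any spores.

- Include a resistant check and a susceptible one such as Heines VII, and confirm each line's growth habit.
- Crush and sieve each farm's heads separately, cleaning between samples. Check germination on water agar at 15 °C for about a week.
- Pool equal amounts, saving some of each. Shake 280 seeds per line with spores at 0.75 to 1% of seed weight.
- Sow two randomised blocks in autumn, 4 cm deep, into soil at 5 to 10 °C.
- At late dough, cut the heads and count bunted and total heads. Repeat any test whose susceptible check falls below 50%.
- Next autumn, test each farm separately, since pooling can hide rare races. Sow three rows of 50 multiplied seeds per combination.

Tabulate percent bunted heads by gene, spore source and season, with a verdict column. Keep genes at 10% or less throughout, and drop those repeatedly above that as sole protection. Retest borderline or conflicting cases in the field, especially those resting on one or two plants.

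Lines that can't overwinter can go in pots, 40 seeds over four pots per farm. Hold at 8 to 10 °C for three weeks, vernalise winter types at 4 °C for eight, then grow at 15 to 20 °C under long days. Mark failures there as unresolved.

Tell the breeders that six farms can miss rare races, so even the keepers are best stacked.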